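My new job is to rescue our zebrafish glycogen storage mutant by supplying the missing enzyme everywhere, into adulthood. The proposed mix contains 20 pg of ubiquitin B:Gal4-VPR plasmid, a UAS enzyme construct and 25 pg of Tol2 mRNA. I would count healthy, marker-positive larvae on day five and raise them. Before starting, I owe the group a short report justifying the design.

This mix would kill the fish I'm meant to rescue. My report can safely say, "With ubiquitin B and Tol2, Gal4-VPR protein is lethal to essentially all embryos at 15 pg of plasmid, whereas most tolerate QF-VPR, with similar early activation." Blaming stray Gal4 binding in the genome would go too far. So would promising rescue, since stable ubiquitous QF-VPR lines can be too weak.

Extra injections won't save the original design. I'll propose QF-VPR with a QUAS enzyme construct, stay clear of very high doses and measure rescue line by line.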